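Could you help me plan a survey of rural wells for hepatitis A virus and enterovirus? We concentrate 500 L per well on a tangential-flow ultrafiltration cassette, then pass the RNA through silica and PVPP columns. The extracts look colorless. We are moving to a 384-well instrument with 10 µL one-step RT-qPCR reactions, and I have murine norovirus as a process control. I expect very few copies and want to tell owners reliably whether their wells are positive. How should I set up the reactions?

The usual first choice would be to add bovine serum albumin (BSA) and trust the columns, but that could give you false negatives. Your cassette concentrates humic substances too, and even colorless extracts can be inhibitory. Smaller reactions do not change this if the proportion of extract stays the same. BSA may gain you one cycle or none, whereas T4 gene 32 protein (gp32) can gain around five to eight, probably by assisting reverse transcription.

1. Include gp32 at 25 ng/µL with non-acetylated BSA at 400 ng/µL. For 1,000 µL of final reaction volume, that means 2.5 µL of 10 mg/mL gp32 and 20 µL of 20 mg/mL BSA. Start with 2 µL of extract per well, and give the standards the same mix. Do not swap in betaine or GC-rich enhancers, which can make RNA reactions fail.

2. Test this before the survey. The recipe is unoptimized, other labs have had mixed results, and an inhibitor-tolerant kit may gain little. Spike target RNA into your most inhibitory extracts and into clean water. On one plate, run triplicates with no additive, BSA only, gp32 only and both.

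3. Subtract the water threshold cycle from the extract threshold cycle to get ΔCt, accounting for native virus. Suppression is roughly (1 + E)^ΔCt, where E is fractional efficiency. Choose the formulation with the fewest failures and the shortest delay.

4. Keep a spiked reaction for each virus in every sample, because substantial inhibition can persist with both proteins. Your murine norovirus may be delayed much less than your targets.

5. Where ΔCt exceeds about two, purify further or dilute, then retest. Dilution comes after the additives because a tenfold step costs about 3.3 cycles, which you can hardly spare.

6. Tell owners that virus was not detected only when the spike passes. Otherwise, report a negative as inconclusive.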